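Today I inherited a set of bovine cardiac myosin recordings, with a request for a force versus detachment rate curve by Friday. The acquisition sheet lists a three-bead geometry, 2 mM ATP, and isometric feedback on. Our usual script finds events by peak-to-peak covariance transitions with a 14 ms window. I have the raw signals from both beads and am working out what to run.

The words "feedback on" change my plan. In that mode, covariance can shoot up for less than about 5 ms with the head still bound, and peak-to-peak detection can accept that as an ending. Left alone, such breaks would make my rates too fast and my curve too flat.

I need the script's candidates before it throws any away, since a tiny fragment may belong to a long attachment. At each gap I will ask two questions. Is it shorter than 28 ms, which is double my window? Does the steered bead's force stay outside the noise around the local unbound baseline? If both answers are yes, I will stitch the neighbors together. If force came back, I will keep two events however close they are.

After that I can impose the 28 ms dead time, measure forces against the settled baseline after each final release, and fit with the cutoff included.

The gap limit has not been optimized, so I will vary it. I will also view the stitched traces, remembering that low force or sluggish feedback could hide a real release.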